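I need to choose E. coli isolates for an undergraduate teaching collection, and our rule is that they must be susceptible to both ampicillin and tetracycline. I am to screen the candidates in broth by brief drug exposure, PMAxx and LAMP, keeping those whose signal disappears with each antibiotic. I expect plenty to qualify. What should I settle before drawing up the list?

My list depends on where the Gram-negative enhancer goes. Adding it after ampicillin makes resistant cells seem susceptible, so I could admit the wrong isolates. Withholding it after tetracycline makes susceptible cells seem resistant, so I could discard good ones.

I will stain with 25 µM PMAxx, adding 1× enhancer to the tetracycline tubes only. Each batch gets known resistant and susceptible strains exposed to each drug, since live and heat-killed controls would reveal neither mistake. The screen is presumptive, so I will confirm my finalists by broth microdilution.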